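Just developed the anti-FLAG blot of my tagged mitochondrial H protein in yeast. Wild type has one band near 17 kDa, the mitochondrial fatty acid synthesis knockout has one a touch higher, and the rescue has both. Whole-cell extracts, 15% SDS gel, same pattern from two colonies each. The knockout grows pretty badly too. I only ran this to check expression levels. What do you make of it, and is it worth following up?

Yes, follow it up, as you're probably seeing lipoylation. Mitochondrial fatty acid synthesis supplies the octanoate for lipoic acid, so the knockout should accumulate apo H protein (Gcv3), which would be your upper band. Mass predicts mobility poorly for these small, acidic proteins, and E. coli H protein runs faster on SDS gels once octanoylated. The yeast protein may not behave identically, so confirm which band is which. Both bands in the rescue would mean partial complementation, or plasmid loss in some cells.

The main alternative is uncleaved precursor, since sick mitochondria can import poorly, although a retained presequence should give a larger shift of several kDa.

- First, blot the same extracts with anti-lipoic acid. The lower band should react, unless it's only octanoylated, and the upper shouldn't. Lipoylated Lat1 and Kgd2 should also disappear or fade in the knockout.
- Then mutate the acceptor lysine to arginine in wild type. Comigration with the upper band supports the apo explanation, while a still higher knockout band points to precursor. Mass spec of the FLAG pulldown can settle it.
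- Keep the rescue under selection and check growth on glycerol. These knockouts readily lose mitochondrial DNA, so include a petite control for general mitochondrial sickness.

The dependence itself is known, but you may have a handy readout of the fraction modified, which anti-lipoic acid alone can't give you. For your expression comparison, add both bands together.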